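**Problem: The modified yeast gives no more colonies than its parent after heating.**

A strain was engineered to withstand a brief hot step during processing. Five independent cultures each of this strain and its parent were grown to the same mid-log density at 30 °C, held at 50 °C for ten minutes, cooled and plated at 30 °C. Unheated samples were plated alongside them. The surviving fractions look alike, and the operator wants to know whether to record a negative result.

**Assessment.** An early tie is unreliable when the question concerns continued growth near the upper temperature limit. Such benefits can take days to emerge and are assessed after about seven daily passages in the heat. This strain, however, is meant to survive a short exposure, and the ten-minute assay measures that directly. The ordinary survival analysis applies.

**Action.**

1. Verify that both strains had the same sample volume, heating time and cooling treatment.
2. Use countable plates to calculate colony-forming units per mL, correcting for dilution and plated volume.
3. Divide each culture's heated value by its own unheated value. Check that heating caused measurable killing while leaving enough survivors to count.
4. Take the base-10 logarithm of each fraction and compare the strains with a two-sided Welch's t-test, using one value per culture.

**Reporting.** If the checks pass and no difference is found, record that the modification gave no detectable survival benefit after ten minutes at 50 °C. Include the confidence interval to show how large an effect remains possible.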